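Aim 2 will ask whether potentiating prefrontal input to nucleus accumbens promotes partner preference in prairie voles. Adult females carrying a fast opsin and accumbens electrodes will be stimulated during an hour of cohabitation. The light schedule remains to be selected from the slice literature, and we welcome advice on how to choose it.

Review: This aim rests on an intervention whose effect is known only in another setting. When such an effect fails to carry over, an idle treatment is easily mistaken for a refuted hypothesis. You might dismiss a role in bonding without ever having strengthened the input.

Labs have mixed success with slice schedules in awake animals. Some work well, yet mouse orbitofrontal responses in dorsomedial striatum can stay near control levels after theta-burst or 5 Hz, and fall sharply after minutes of 60 Hz. Whether voles behave similarly needs checking.

Please add a selection stage in awake voles. Compare several schedules within the opsin's frequency limit against test pulses alone, recording for 30 minutes before and after. Estimate each effect as the percentage change beyond that of controls, with one value per vole and a confidence interval. Take a schedule into cohabitation only if it measurably potentiates.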